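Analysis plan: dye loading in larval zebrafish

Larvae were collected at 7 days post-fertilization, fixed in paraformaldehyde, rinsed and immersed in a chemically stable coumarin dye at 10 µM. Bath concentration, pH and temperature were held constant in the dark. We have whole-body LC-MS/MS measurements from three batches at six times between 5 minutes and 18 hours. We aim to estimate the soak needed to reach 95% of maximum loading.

In living larvae of this age, uptake and elimination can change during exposure, so internal levels may fall overnight despite a constant bath. Evidence for this is mixed, and anyone dosing live animals should check with a time course. Our specimens were fixed before immersion, leaving only passive diffusion and binding, so the usual model applies.

We will fit C(t) = Css × (1 − exp(−kt)) to each batch by nonlinear least squares, where Css is the plateau and k is the rate constant. After routine residual checks, we will report the soak time as 3/k, with its confidence interval.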